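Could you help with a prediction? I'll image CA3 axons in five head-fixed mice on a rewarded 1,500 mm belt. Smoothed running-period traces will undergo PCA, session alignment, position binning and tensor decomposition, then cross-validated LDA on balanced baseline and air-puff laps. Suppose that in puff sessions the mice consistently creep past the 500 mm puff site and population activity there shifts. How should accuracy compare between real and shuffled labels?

The classifier needs a difference between baseline and puff laps that is consistent and survives preprocessing. With two balanced classes, shuffling labels removes that relationship and should give about 50% accuracy on held-out laps.

A local shift could be diluted by smoothing, alignment or dimensionality reduction. As a rough estimate, a response spanning 100 to 300 mm occupies 7 to 20% of the belt. At a creeping speed of perhaps 30 to 50 mm/s, half a second of smoothing blurs only 15 to 25 mm. Creeping also supplies more frames per bin, provided it stays above the running threshold, so bins would empty only if the mice nearly stopped. A single linear alignment per session is unlikely to erase a local change while matching the rest of the belt, and a change recurring at one position on a subset of laps is well suited to tensor decomposition.

Slowing could itself cause the activity shift, since hippocampal activity varies with speed. A fall from roughly 150 to 40 mm/s could contribute substantially, and neither selecting running periods nor binning by position removes it. However, that would add to the separability of the laps. It affects the explanation for successful decoding without reversing the prediction.

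Real labels should therefore give accuracy clearly above the shuffled distribution, which should centre near 50%. The exact margin depends on the shift relative to lap-to-lap variability. This would show that CA3 activity distinguishes the conditions, while attributing it specifically to aversive information would require a speed-matched comparison.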